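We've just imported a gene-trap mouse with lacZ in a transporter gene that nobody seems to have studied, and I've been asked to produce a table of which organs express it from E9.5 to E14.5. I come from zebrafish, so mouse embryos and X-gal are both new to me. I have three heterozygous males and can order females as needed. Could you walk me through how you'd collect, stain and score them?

I'd cross your males to wild-type females, stain whole embryos up to E11.5, and cut older ones open first, because X-gal penetrates them poorly. Half will be carriers, with littermates as negative controls.

1. Order CD-1 females for large litters, allowing two litters per stage. Check plugs each morning, counting noon that day as E0.5. Start with E11.5, which is easy to dissect.

2. Cull by your approved method and dissect in cold PBS, with an experienced colleague initially. Give each embryo its own well and keep its rinsed yolk sac for genotyping.

3. Fix on ice in PBS with 0.2% glutaraldehyde, 2 mM MgCl2 and 5 mM EGTA. Allow 15 minutes at E9.5, 30 at E10.5 to E11.5, and 60 for older embryos, bisecting those partway through.

4. Wash three times for 20 minutes in 0.1 M phosphate buffer, pH 7.3 to 7.5, with 2 mM MgCl2, 0.02% NP-40 and 0.01% deoxycholate. Lower pH encourages background.

5. Stain in that buffer plus 1 mg/ml X-gal and 5 mM each of potassium ferricyanide and ferrocyanide, at 37°C in darkness. Check after two hours, then leave overnight if faint.

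6. Rinse, postfix overnight in 4% PFA and photograph. Cut 10 µm wax sections of representative embryos and counterstain with nuclear fast red. Xylene can dissolve the blue, so embed through ethanol and paraffin mixtures, and preferably dewax with a substitute.

7. Around E11.5, section the liver before calling it negative, even if the whole mount looks clear. Staining there can be missed, probably because it is naturally coloured and lies directly beneath the heart. From E12.5, also stain cryosections of fixed, sucrose-protected embryos before calling any internal organ negative.

Score at least three carriers per stage, blind to genotype. Record each organ as strong, weak, undetected or not examined, with the number positive out of those scored and whether it was sectioned. Watch for background in gut, kidney and choroid plexus.

If nothing stains, check the insertion site, since fusions to membrane proteins can put beta-galactosidase in the ER lumen, where it is inactive. In situ hybridisation is your fallback, and is also worth using to confirm the main sites.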